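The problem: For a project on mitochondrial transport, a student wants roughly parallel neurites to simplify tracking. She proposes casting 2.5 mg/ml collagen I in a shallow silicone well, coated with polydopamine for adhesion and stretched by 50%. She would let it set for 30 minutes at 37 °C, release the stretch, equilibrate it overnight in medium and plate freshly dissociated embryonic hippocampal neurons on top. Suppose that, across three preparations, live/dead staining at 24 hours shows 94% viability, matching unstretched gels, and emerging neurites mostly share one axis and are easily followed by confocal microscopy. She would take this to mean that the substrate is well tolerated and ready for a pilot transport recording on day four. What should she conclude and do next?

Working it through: It helps to picture what releasing the stretch does to the gel. The well returns from 1.5 times its length to its original size, compressing the attached collagen by a third. That should turn fibres, and any surface wrinkles, roughly across the former stretch axis. The neurites may therefore run perpendicular to the direction she expects, but any shared axis serves for tracking.

Could that deformation injure the neurons and disturb transport without killing them? It might if they were in the gel during release, but they arrive the next day and never experience it. Leftover reagents from the coating or collagen neutralisation are another possibility. However, the polydopamine lies beneath the gel, the gel equilibrates overnight, and 94% viability is high for freshly dissociated neurons. Dead cells can float away and flatter that figure, but neurite outgrowth across three preparations is independent evidence that the surface is tolerated.

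Imaging could fail if the compressed gel buckled deeply or put the cells beyond the objective's reach. She can already follow the neurites easily by confocal microscopy, which argues against both. Mitochondria are more demanding targets, and longer neurites may dip out of focus, but a pilot recording is the most direct way to find that out.

That leaves the gap between day one and day four. The collagen might relax, or the neurites might wander, bundle or decline. Yet the guiding cue has already outlasted an overnight soak and a day of culture, and neurons pull only weakly on collagen compared with fibroblasts. From general knowledge of these cultures, most embryonic hippocampal neurons have a distinguishable axon with moving mitochondria by day four. Early survival does not prove that transport will be normal, but she is claiming only readiness for a pilot, and any later deterioration would be visible in that session.

I am fairly confident that her reading is right: the substrate is well tolerated at 24 hours and gives usefully aligned neurites. She should keep the preparation unchanged and make the pilot recording on day four.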